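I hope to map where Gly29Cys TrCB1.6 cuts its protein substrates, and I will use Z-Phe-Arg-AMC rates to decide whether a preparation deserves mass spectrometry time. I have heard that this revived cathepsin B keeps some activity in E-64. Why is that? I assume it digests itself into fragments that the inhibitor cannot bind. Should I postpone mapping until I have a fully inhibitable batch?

About a third of its activity survives 100 µM E-64, and the reason is unknown. The enzyme is also unstable. Self-digestion is the probable cause of that instability, though a contaminating protease is possible, and it is not an established explanation for the resistance.

Do not wait for full inhibition. Activate the mutant and its glycine parent identically, include a pepsin-only mock, and assay promptly. Record E-64 sensitivity separately, against a vehicle control held equally long. If only the mutant cleaves substrate, proceed to mapping, with parent digests as your reference.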